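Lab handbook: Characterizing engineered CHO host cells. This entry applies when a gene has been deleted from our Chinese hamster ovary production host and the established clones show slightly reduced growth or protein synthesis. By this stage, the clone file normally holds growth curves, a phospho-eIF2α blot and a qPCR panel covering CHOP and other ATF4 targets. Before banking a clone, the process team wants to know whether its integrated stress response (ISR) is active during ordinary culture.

The usual practice is to clear a clone when its markers look parental and a thapsigargin control responds. However, weak, persistent activation can leave all those markers unchanged, and thapsigargin proves only that a strong response would be seen. Record "markers unchanged, low-level activation possible" and measure ATF4 translation.

1. Transduce the host and independent clones with a red fluorescent protein preceded by ATF4's two upstream open reading frames. Include GFP under its own copy of the same promoter, because promoter activity and overall translation may differ between lines.
2. Keep transduction below 50% and use identical sorting gates, to limit multiple integrations and selection bias.
3. Give every line vehicle or ISRIB (500 nM, 24 hours), which inhibits the ISR and so tests the signal's origin. Confirm inducibility with thapsigargin (250 nM, overnight). Titrate both for CHO cells.
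4. Acquire about 5,000 or more single cells per sample by flow cytometry on four separate days. Count days as replicates, because cells in one tube share handling errors. Add days if variability is high.
5. Compute red/GFP per cell. Divide each sample's median by that day's vehicle-treated host median to obtain R, which corrects for daily drift.
6. Restore the deleted protein with a blue fluorescent tag, alongside a tag-only control. Compare R in blue-positive cells to separate gene loss from clonal quirks.
7. Examine the colors individually, because a drop in GFP inflates R. Test the genotype-by-treatment interaction, because ISRIB may also lower the host's signal.
8. Score the ISR as active when R is reproducibly above 1 across clones and both ISRIB and restoration move it toward host levels.

Support for this assay is limited, and no pass/fail fold change exists. Where feasible, verify that endogenous ATF4 gains ribosome footprints without a matching rise in mRNA.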